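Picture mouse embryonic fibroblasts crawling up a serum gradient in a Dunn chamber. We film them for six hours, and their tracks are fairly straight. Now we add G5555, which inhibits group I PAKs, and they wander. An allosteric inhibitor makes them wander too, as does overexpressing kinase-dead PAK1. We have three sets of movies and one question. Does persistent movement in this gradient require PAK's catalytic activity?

Ordinarily we would trust three agreeing tools, but these all leave inactive PAK present. In fibroblasts, it appears to accumulate as a scaffold, driving excess PI3K signalling that may drown out the gradient. Labs disagree, and phospho-AKT actually falls in some cancer lines, so first check phospho-AKT, cortactin rings and spreading in your cells. Then compare vehicle, PAK inhibitor, PI3K inhibitor and both, with and without the gradient. Provided the gradient still improves persistence under PI3K inhibition alone, ask whether PAK inhibition still hurts. If it doesn't, catalysis is dispensable under those conditions.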